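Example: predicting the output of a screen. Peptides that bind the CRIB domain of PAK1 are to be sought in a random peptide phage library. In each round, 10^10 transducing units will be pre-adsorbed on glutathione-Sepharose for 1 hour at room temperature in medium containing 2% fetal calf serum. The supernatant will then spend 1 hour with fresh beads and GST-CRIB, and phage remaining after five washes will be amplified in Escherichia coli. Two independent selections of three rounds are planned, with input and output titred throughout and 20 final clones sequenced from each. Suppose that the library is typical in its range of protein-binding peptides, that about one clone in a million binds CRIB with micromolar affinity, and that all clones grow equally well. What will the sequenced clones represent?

It helps to follow one phage through a round. For the first hour it meets Sepharose, glutathione and serum proteins, and if it sticks to the beads it is removed. A phage whose peptide fits a pocket on GST meets nothing to hold it and stays in the supernatant. In the second hour it encounters GST for the first time, densely packed on fresh beads, with one GST for every CRIB. It binds, survives five washes and is amplified just as a CRIB binder is. Nothing in any round distinguishes the two.

How common would such phage have to be to matter? At one in a million, about 10,000 CRIB-binding particles enter the first round, so they should be recovered. But GST binders need only similar frequency and affinity to take a large share. GST is a folded dimer of 26 kDa subunits with ligand-binding clefts, whereas the isolated CRIB region is small and largely flexible. A typical library probably contains at least as many GST binders, and even a threefold advantage in recovery per round becomes 27-fold after three.

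A phage could also cling through its coat. However, all clones share that coat, so this gives no heritable advantage. With serum, pre-adsorption and washing, it should leave only a background that specific binders outgrow.

Your sequenced clones will therefore most likely be a mixture in which GST binders are prominent and probably dominant, with CRIB binders a minority or missing from the 20. The exact ratio cannot be predicted. Rising titres and matching motifs in both selections will not settle it, because GST binders produce both. I would pre-adsorb on GST-loaded beads and include excess soluble GST during binding, or alternate with CRIB on a different tag and support. Then test each clone against GST alone, GST-CRIB and GST-free CRIB before calling it a PAK1 ligand.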